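Knocking down a protein should tell us what it is needed for. With SEC23A, which helps export newly made proteins, the answer depends on workload. Cells producing little cargo barely slow down, probably because SEC23B can manage alone, while busy cells fall clearly behind.

Now consider Syrian hamsters housed in cold and short days with unlimited food. Someone watching for a few weeks might decide that they cannot hibernate, although scarcity would bring torpor on much sooner. The mechanisms differ, but either negative result comes from never making the relevant demand.

**Exercise**

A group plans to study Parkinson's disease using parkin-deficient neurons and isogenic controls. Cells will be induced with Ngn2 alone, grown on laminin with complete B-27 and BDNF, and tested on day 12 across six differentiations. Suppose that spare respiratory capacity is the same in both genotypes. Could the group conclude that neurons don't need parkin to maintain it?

**Solution**

The proposed claim is general, but it comes from a single comfortable condition. A component needed mainly during hardship will seem dispensable there, however often the test is repeated.

Parkin stands where SEC23A did. The antioxidants in B-27 may lighten the burden on mitochondria, as low cargo does for export and plentiful food for a hamster's energy budget. Day 12 may also be too early. The group risks dismissing a real requirement, and can claim only that no difference was detected in that medium at that age.

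The specific warning comes from presenilin-mutant neurons, whose loss of spare capacity can be masked by antioxidant-rich medium. Even with reduced antioxidants, it may emerge only at day 20 with Ngn2 alone, compared with day 12 when miR-9/9* and miR-124 are added. Results across labs are mixed, and parkin requires separate validation. The group should adopt 2% B-27 minus antioxidants from day 5 as its primary condition, keep complete-supplement wells beside it, and compare genotypes in both media on both days.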